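Half a microgram of semaglutide per gram can leave a brain-injured mouse pup with low blood sugar for a day. The related drug exendin-4 protects the brain at that dose without this side effect, while semaglutide's benefit is probably masked. Equal treatment can thus put two candidates at very unequal distances from their best performance.

**Worked case**

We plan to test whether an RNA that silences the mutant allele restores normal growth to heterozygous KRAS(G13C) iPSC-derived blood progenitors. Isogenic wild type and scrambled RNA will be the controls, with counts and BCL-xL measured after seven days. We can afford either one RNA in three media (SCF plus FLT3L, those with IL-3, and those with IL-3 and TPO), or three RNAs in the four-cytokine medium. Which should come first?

Using one medium resembles using one dose, with the two genotypes in place of the two drugs. If that medium already penalises mutants, there will be no excess growth to remove. Successful silencing might even raise their numbers and be dismissed as a failure. The remedy differs from adjusting a dose, however, because here the identity of the cytokine matters.

Start with the three media. In SCF plus FLT3L, these mutants can have better survival and more cells in S phase than wild type, whereas IL-3 can leave them with the smaller yield. The evidence across laboratories is mixed, so first look for this reversal in the scrambled controls, using equal sorted inputs and independent differentiations. Then ask whether silencing moves the mutant-to-wild-type count ratio towards one in each medium. Support the counts with EdU and Annexin V/7-AAD measurements that include dying cells, as BCL-xL in the survivors cannot establish how well the whole population survived.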